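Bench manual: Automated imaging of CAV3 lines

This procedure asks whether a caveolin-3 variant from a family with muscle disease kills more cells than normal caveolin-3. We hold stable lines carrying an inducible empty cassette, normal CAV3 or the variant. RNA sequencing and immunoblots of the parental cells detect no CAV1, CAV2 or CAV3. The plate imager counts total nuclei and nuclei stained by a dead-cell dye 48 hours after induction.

Death caused by an added protein can depend on related proteins that the host already makes. An abundant paralog may make wild type toxic and so hide a variant's effect, which is a reason to compare constructs with and without paralog knockdown. Here the paralogs are CAV1 and CAV2, and both are undetectable. There is nothing to deplete, so use the direct comparison.

1. Seed all three lines at equal density and induce them together, because crowding and the inducer can both affect survival.
2. Blot parallel wells for caveolin-3, since unequal expression could pass for a variant effect.
3. Add the dyes and image without washing, so that loosely attached dead cells are retained.
4. Divide each dead fraction by that of the induced empty-cassette line to account for background death.
5. Compare variant with wild type across independent inductions, as wells on one plate are only technical replicates. More death at matched expression indicates greater toxicity in this host.
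6. Confirm in patient cells and corrected controls, because induced levels may exceed natural ones.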